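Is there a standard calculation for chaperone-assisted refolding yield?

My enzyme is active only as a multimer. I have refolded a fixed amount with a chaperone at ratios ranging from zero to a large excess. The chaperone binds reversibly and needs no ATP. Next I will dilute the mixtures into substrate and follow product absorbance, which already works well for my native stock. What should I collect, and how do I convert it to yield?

Collect long progress curves and compare their steepest linear portions. The customary initial rate misses subunits that have almost finished folding on the chaperone but have not yet joined together. Dilution does not necessarily free them. With a Kd of 0.5 µM, just 0.5 µM free chaperone keeps about half the monomers bound. Rebinding slows assembly, so early rates fall further below the recoverable activity as chaperone increases.

1. Establish the duration with your largest excess. Take a point every 10–15 seconds and carry on until the slope no longer grows. The lag may last ten minutes or more, and 30–60 minutes is a sensible but unvalidated starting length.
2. Hold dilution and enzyme concentration constant, including for the native reference. Provide enough substrate to get well beyond the lag, run a blank, and record from the moment of mixing.
3. Scan each curve with a moving window broad enough to average out noise. Fit its steepest sustained straight portion, wherever that falls.
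4. Convert the fitted slopes using yield (%) = 100 × (sample − blank)/(native − blank).
5. Extend each line back to the starting absorbance, and report that time as the lag.
6. Lengthen any recording that ends while accelerating. Where substrate exhaustion or product accumulation prevents this, give the yield as a lower bound.

Support for this approach comes from GAPDH with trigger factor, so verify it for your pair. The lag should increase with chaperone and decrease when you raise enzyme and chaperone together. Activation should also be far faster than refolding from denaturant, or late slopes may include new folding. Protease resistance or tryptophan fluorescence can test whether the bound protein is nearly native.

A decline may remain at large excess, and you should not assume that the lag explains it. Initial rates are still appropriate if you want only the enzyme already active at sampling.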